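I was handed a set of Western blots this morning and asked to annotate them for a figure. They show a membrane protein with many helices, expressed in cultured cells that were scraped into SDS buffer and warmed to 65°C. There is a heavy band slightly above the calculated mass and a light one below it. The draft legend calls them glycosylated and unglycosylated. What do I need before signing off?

I can't get those labels from position. Hydrophobic helices bind SDS oddly, so my light band could be the glycosylated monomer. Direct SDS lysis, even at 65°C, can put most of such a protein into a tidy aggregate band roughly 25% higher, though that spacing may not hold for mine.

I'll extract membranes from the same cells overnight at 4°C in 1% dodecyl maltoside, denature overnight in reducing SDS buffer at room temperature, and load this beside heated lysate. If gentle handling moves the signal to the lower band, our supposed glycoform is probably an aggregate.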